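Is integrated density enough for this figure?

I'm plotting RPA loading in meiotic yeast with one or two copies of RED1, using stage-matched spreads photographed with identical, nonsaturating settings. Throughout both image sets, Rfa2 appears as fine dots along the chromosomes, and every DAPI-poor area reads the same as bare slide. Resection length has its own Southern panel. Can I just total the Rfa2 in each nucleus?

Most people would sum the nuclear pixels and subtract area times background per pixel, and that is right here. Totals mislead when large RPA clumps occupy DAPI-poor regions, as can happen with reduced Red1 and even in rad50S cells that cannot resect. Your DAPI-poor areas are at slide background and your signal is finely dotted along chromosomes, so there is nothing to exclude. Go ahead, compare independent cultures, and label the axis as Rfa2 intensity per nucleus. Your Southern panel covers tract length.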